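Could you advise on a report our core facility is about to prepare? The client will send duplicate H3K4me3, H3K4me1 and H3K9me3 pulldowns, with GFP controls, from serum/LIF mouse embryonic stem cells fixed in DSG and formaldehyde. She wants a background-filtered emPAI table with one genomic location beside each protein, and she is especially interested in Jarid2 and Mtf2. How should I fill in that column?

The natural move is to print whichever mark scores highest. However, Jarid2 and Mtf2 belong to PRC2, which binds promoters yet can edge ahead with H3K4me1 and be reported at enhancers.

Add a Polycomb flag and per-replicate H3K4me3/H3K4me1 ratios to the table, and make sure the ratios distinguish Polr2a (promoter) from Esrrb (enhancer). Report PRC2 at promoters if H3K4me3 clearly leads. Otherwise enter its ChIP-seq location, or leave it unassigned if you cannot check, even when both subunits agree. For other proteins, print decisive calls and enter "ambiguous" for close ones unless ChIP-seq decides them.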